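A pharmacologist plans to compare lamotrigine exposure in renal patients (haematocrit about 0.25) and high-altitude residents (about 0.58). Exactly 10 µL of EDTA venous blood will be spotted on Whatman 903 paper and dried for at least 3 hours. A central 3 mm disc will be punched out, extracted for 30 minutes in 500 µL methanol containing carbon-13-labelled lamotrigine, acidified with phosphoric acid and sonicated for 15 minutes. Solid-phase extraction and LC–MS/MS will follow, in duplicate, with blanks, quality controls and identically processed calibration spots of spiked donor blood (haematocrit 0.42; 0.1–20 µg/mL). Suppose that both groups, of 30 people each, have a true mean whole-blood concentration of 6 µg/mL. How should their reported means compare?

A lamotrigine molecule arriving on the card is carried outward with the blood during the first seconds. At a haematocrit of 0.25, the blood is thin and travels relatively far. At 0.58, it is viscous and stops sooner. Over the following hours the water leaves, and the molecule, which is chemically robust, remains intact where it was stranded.

Its chance of being measured now depends on whether it lies under the punch. A 10 µL spot is roughly 7 mm across, so a 3 mm disc takes only about a fifth of it. That share is larger for a compact spot and smaller for a wide one, and accurate pipetting does not correct this. As a rough estimate, discs from the renal group will hold 10–15% less blood than the calibrator discs, and those from the altitude group 10–15% more.

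Next the molecule must escape from dried cells and protein into methanol. A denser matrix could retain more drug, and the labelled standard, already in solution, would not register that loss. This would oppose the spreading effect, but cancelling it would require recovery to fall by roughly a fifth or more across the haematocrit range. That is unlikely for a small, methanol-soluble drug given ample solvent, soaking and sonication. Once dissolved, the molecule shares subsequent losses with its standard. Controls made from the same donor blood would pass throughout.

The altitude group should therefore report a higher mean despite identical true concentrations, roughly 6.6–6.9 µg/mL against 5.1–5.4 µg/mL in the renal group. The exact gap needs measuring, but an artefact of around 20–35% is plausible. Since the spotted volume is known, the simplest remedy is to extract the whole 10 µL spot for samples and calibrators alike, checking recovery at haematocrits of 0.25, 0.42 and 0.58.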